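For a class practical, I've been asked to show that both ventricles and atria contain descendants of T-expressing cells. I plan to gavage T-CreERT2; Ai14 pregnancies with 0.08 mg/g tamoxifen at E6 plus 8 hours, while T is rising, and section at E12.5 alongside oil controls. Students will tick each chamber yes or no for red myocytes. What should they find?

One long pulse will cover successive cohorts with different amounts of driver. That can distort comparisons, since better-supplied cells probably recombine more readily even as the drug wanes. With this dose, the later, atrial cohort ends up about three times as completely labelled as the earlier, ventricular one.

To mislead us, though, that difference would have to be read as order of exit or size of contribution. The students are recording only presence. A ventricle that is one-third red earns the same tick as an atrium that is almost entirely red, so I have no need for staggered doses or a second driver.

I'll run it as planned. They should find red myocytes in both ventricles and atria, well above anything in the oil controls.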